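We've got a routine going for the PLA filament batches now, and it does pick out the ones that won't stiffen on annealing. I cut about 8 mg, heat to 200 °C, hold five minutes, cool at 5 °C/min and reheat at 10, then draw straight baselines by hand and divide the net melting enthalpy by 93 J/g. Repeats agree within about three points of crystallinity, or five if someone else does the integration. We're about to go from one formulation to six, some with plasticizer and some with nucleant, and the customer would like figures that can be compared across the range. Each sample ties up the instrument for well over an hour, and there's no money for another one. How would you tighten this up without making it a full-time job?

I'd standardize the integration first, since the jump from three points to five shows how much the operator adds. Save an analysis template with one straight baseline from just above the glass transition, before any cold crystallization, to the settled melt at about 185 to 190 °C. Take the signed net area, which subtracts all the exotherms automatically. Fix the limits for each formulation, because plasticizer moves the transitions down, and try it on old files with two people before spending instrument time.

Next, divide by the PLA weight fraction as well as 93 J/g. Otherwise, a formulation with 15% additives reads 15% too low. Keep 93 for batch checks, and describe the result as nominal DSC crystallinity of the PLA fraction after cooling at 5 °C/min. Give the scatter too, and treat differences under about three points as unresolved.

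Across formulations, crystal form matters too. For the customer's figures, divide the cooling enthalpy per gram of PLA by 45.7 + 0.74T − 0.0011T² J/g for alpha crystals (T is the peak in °C), or 24.8 J/g less for alpha prime. Assume alpha if crystallization finishes above 120 °C. With PEG, neither a peak below 100 °C nor an exotherm before melting proves that alpha prime formed on cooling, and other plasticizers need their own check. Send out one cooled piece per formulation for diffraction, or state the form you assumed.

To save time, make the first heat at 30 to 50 °C/min and cut the hold to three minutes. Keep the cooling rate, since it determines the result, but speed up below about 60 °C once you've confirmed that crystallization has finished in the plasticized grades. That should save around 15 to 20 minutes. Check the shortened method against a known good and a known bad batch.

Use dried, flat slices of 7 to 9 mg. Run triplicates once per formulation to set its limits, then one pan per batch, repeating only borderline results. A weekly piece from a retained spool, plus monthly indium, will reveal drift.

The nucleated grades may all crystallize fully at 5 °C/min and look alike, so also report the cooling peak temperature, which comes free and shows which crystallizes more readily. If the customer really wants to compare annealing performance, anneal pieces of all six together in an oven on their schedule and run only a first heat. That takes about half an hour per pan and reflects their process more closely.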